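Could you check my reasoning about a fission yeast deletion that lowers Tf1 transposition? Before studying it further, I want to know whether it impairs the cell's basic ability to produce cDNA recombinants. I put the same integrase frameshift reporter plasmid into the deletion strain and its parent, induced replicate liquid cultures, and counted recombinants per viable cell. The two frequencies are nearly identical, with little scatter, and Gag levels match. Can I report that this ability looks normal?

Yes, the direct comparison is sound. A frameshift control misleads when the host mutant carries intact integrase, because that protein raises recombination even without catalyzing integration. Its contribution can then conceal an earlier defect, and a stable, catalytically dead integrase is needed as the reference. You put the frameshift plasmid into both hosts, so neither gets that contribution, and the deletion is the only difference between them.

Go ahead with the ordinary analysis.

1. Calculate recombinants per viable cell for each independent culture.
2. Divide the deletion strain's mean by the parent's mean. The expected ratio for an unaffected strain is 1, with no adjustment.
3. Give a confidence interval, so readers can see how large a reduction you could have missed.
4. Show the Gag measurements alongside the ratio.

You can report that the deletion causes no detectable loss of cDNA recombination in the absence of integrase. That statement needs no active-site mutants. Finding out why transposition falls is a separate task, for which measuring integrase levels from the intact element is a sensible start.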